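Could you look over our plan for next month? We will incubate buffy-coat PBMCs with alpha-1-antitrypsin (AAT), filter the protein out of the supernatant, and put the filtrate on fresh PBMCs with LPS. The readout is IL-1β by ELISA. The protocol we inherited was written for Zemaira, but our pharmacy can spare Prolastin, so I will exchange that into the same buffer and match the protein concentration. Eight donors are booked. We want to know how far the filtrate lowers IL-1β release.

Measure the free thiols in your AAT before using any donors. Suppression in this assay tracks the free thiol of Cys232, the protein's only cysteine. Zemaira is purified with a reducing step and is thiol-rich, whereas Prolastin is thiol-poor, and buffer exchange will not uncap the residue. Thiol-rich material may lower IL-1β by roughly a quarter to a half or a little more. From Prolastin, expect about zero. ATP-triggered assays offer no reassurance, because the ranking reverses there and oxidized AAT is active.

1. Run a fluorimetric thiol assay on each lot after buffer exchange. Divide blank-corrected thiol molarity by protein molarity, taking 4 mg/ml as 77 µM. No cutoff is validated, so compare with a known active lot.
2. To locate any difference, alkylate with iodoacetamide, digest with trypsin and compare Cys232 peptides by mass spectrometry. Omit the usual reduction, which would erase the difference.
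3. Treat PBMCs with 4 mg/ml AAT for 30 minutes. Leave out serum, which brings its own AAT and antioxidants. Filter at 3 kDa and measure filtrate thiols immediately.
4. Prepare control filtrates from untreated cells, cells given oxidized AAT, and AAT without cells. All should be inactive. Activity in the last suggests carryover from the product.
5. Culture fresh PBMCs in each filtrate with 1 µg/ml LPS for six hours, comparing products within donors. Read secreted IL-1β, since its mRNA, TNF, IL-6 and IL-8 are not expected to move.
6. Set the donor number from a pilot with your intended lot. If Prolastin is inactive, obtain Zemaira and keep Prolastin as a comparator.

The evidence rests on few donors, so a small effect remains possible, and the mediator is unknown. To test causality, selectively block the thiol in Zemaira, and see whether Prolastin gains activity after reduction and removal of the reductant.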